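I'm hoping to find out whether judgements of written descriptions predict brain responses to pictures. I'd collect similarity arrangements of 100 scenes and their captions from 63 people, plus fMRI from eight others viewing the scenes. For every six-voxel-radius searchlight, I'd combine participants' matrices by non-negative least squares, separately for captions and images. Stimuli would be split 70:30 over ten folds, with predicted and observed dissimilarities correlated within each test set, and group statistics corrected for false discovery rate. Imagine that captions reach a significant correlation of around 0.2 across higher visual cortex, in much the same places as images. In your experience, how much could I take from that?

The first thing I'd examine is the fitting, since 63 adjustable weights at every searchlight could certainly capture noise. But you learn them on 70 scenes and evaluate them on 30 different ones. Provided the test correlation uses only the 435 pairs among those held-out scenes, weights fitted to noise give no systematic advantage, and overfitting tends to lower the score. Non-negativity constrains the fit further. Manufacturing a correlation of 0.2 would take substantial leakage, and splitting by stimulus closes the obvious route. Your ten test sets overlap, so average them within each person and treat the eight scanned people as the units for group statistics.

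The other question is what captions and pictures share. A caption about a beach implies sand, sky and an open layout, and readers may well picture it. Caption judgements could therefore predict visual cortex through objects, categories or their typical appearance. That is likely to contribute, and it would matter if you claimed that these regions use a linguistic code. It does not undermine prediction, which is what you set out to test, especially as the judgements and scans come from different people.

You could reasonably conclude that similarity judgements of written descriptions predict part of the structure of higher visual cortex responses to held-out pictures, in broadly the same regions as judgements of the pictures themselves. A correlation of 0.2 is modest but respectable for noisy searchlight data, and a noise ceiling would show how much of the explainable structure it captures. The overlap suggests shared information, although overlapping maps alone do not show that the two models perform equally or explain the same variance. Those further claims would need a direct comparison and variance partitioning, while your main conclusion stands on the design as it is.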